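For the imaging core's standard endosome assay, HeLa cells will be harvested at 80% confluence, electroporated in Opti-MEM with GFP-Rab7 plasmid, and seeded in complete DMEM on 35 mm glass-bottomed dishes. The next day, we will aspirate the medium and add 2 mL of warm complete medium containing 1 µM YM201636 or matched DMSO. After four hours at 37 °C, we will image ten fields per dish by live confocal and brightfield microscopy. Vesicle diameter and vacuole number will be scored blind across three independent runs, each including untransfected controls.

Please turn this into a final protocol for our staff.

This comparison is well matched. Treated and vehicle dishes share the electroporation, recovery, solvent and medium change, so none of these should masquerade as a drug effect. GFP-Rab7 overexpression can enlarge or cluster late endosomes, but it affects both arms, and the untransfected controls will show whether vacuoles form without it. Serum is unlikely to mask the response, since 1 µM YM201636 for four hours should inhibit PIKfyve enough to produce obvious vacuoles in complete medium.

The smallest control endosomes will approach the resolution limit, which risks overstating their diameters, but that should do little to obscure the appearance of large rings. Blind scoring and three independent runs address observer bias and daily variation. I am fairly confident that the assay can go to staff unchanged.

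On day one, harvest HeLa cells at 80% confluence and electroporate them in Opti-MEM with GFP-Rab7 plasmid, using the core's usual settings. Seed in complete DMEM on 35 mm glass-bottomed dishes, prepare the untransfected controls alongside, and incubate overnight. On day two, aspirate the medium and add 2 mL of warm complete medium containing either 1 µM YM201636 or matched DMSO to both transfected and untransfected dishes. Incubate for four hours at 37 °C, then image ten fields per dish by live confocal and brightfield microscopy, using the same acquisition settings throughout. Score vesicle diameter and vacuoles per cell blind to treatment. Complete three independent runs and compare treatments with each run as one replicate.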